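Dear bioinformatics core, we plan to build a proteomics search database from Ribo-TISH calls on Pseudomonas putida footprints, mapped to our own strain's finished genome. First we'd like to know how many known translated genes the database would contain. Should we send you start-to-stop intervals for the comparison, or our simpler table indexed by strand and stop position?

Strain differences often spoil search databases, but mapping to your own genome takes care of that.

The choice turns on the fact that the simpler table discards length. Once an object is reduced to a single landmark, any remnant bearing that landmark passes for the intact thing.

In bacteria, Ribo-TISH mostly calls short pieces inside genes, and every in-frame piece ends at its parent's stop. The table would thus list proteins as present when your database held only their tails. Peptides from the remainder would go unidentified, and you might conclude that those proteins were scarce.

Please send the intervals, as stranded coding-region coordinates, because matching stops cannot establish that a gene was recovered. We will count a gene only when it and a single same-strand prediction each cover at least 70% of the other. We will also score at 1% and 90%. Similar counts would suggest that lengths are about right. If they drop sharply, we will inspect the loose-only matches for truncation and, if it is confirmed, put DeepRibo or REPARATION through the same test before you build the database.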